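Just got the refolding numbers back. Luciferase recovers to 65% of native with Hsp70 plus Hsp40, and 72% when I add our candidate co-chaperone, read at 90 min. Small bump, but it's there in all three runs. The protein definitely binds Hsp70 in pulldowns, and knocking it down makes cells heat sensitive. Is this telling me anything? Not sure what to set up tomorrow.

It may be a real effect, but 90 minutes is probably on the plateau, where even much faster refolding adds little yield. The binding and knockdown results make it worth pursuing, though neither shows that it helps Hsp70 refold proteins.

Tomorrow, read at 0, 5, 10, 20, 30, 60 and 90 minutes, with and without the candidate. Run your current mix alongside one with about a quarter as much Hsp70 and Hsp40, aiming for 15 to 25% baseline recovery. Try the candidate at 0.1, 0.3 and 1 times the Hsp70 concentration, since co-chaperones, especially nucleotide exchange factors, often inhibit in excess. Use an ATP regenerating system and compare early slopes.

Include the candidate without Hsp70, and a control with BSA in matched storage buffer replacing the candidate. Extra protein can keep luciferase off the plastic, which could explain seven points by itself. A known exchange factor such as Hsp110 or BAG1 makes a good positive control.

A dose-dependent rate increase that needs Hsp70 and beats BSA would be convincing. If the curves still overlap, add the candidate while heating luciferase at 42 °C, since the heat sensitivity could reflect protection from aggregation. After that, I'd test Hsp70 ATPase activity and nucleotide release directly.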